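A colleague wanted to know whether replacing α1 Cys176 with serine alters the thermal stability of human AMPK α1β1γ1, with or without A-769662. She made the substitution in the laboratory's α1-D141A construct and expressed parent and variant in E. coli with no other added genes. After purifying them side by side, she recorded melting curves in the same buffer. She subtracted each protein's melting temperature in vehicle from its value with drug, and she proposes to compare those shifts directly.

Melting curves like these arise as heat unfolds a protein, and a ligand that prefers the folded state usually moves the transition upward. For AMPK, the shift with A-769662 can depend on phosphorylation as well as sequence, because phosphate on β1-Ser108 stabilises the drug pocket.

That matters when the parent is catalytically competent. Wild-type autophosphorylates roughly 60% of its Ser108 in E. coli, whereas C176S acquires none that is detectable, although it remains activatable. The evidence for this is narrow, but such a pair calls for a pSer108 blot and matched phosphorylation before any drug comparison.

Here, both proteins carry D141A and are kinase-dead. Neither can autophosphorylate, and no upstream kinase was supplied. The cysteine replacement therefore has no Ser108 phosphate to take away. Her direct comparison is sound, and she needs no phosphatase or kinase pretreatment.

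She should finish the analysis in the usual way:

1. Confirm that both preparations contain all three subunits and were measured at the same protein and DMSO concentrations.
2. Inspect protein-free wells, with and without compound, for background signal.
3. Extract melting temperatures by one method throughout, following the same transition if the curves contain several.
4. Compare the vehicle values to estimate the substitution's effect on baseline stability.
5. Calculate ΔTm = Tm with drug − Tm with vehicle for each protein, and then subtract the parent's ΔTm from the variant's.
6. Repeat with independent preparations and report that difference with a confidence interval.

A reproducible difference can be attributed to the substitution in this background. If the interval is narrow and includes zero, the substitution has little effect on stabilisation at that drug concentration, provided the parent gives a measurable shift. Her report should describe the material as unphosphorylated, kinase-dead complex and confine its claims to thermal stability.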